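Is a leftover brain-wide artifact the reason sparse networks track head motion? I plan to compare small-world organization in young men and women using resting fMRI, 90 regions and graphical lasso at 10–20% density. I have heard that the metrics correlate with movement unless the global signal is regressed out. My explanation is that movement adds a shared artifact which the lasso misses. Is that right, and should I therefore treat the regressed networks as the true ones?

Plan around the effect, but don't commit to that explanation. Regression may be removing a widespread artifact. It may instead be erasing real neural differences between people who move a lot and people who keep still. Which of these happens has not been settled, so you can't declare the regressed networks true.

The effect itself does occur in your kind of data. After correction with 24 motion terms, young adults' 90-region graphical lasso graphs have global metrics that correlate with movement, most visibly at about 5–25% density. Regressing out the global signal before the fit weakens this. Giving the signal its own node doesn't. If your men and women differ in movement, you could get an apparent sex difference in organization.

Start by removing drift (linear and quadratic), white matter and CSF signals, and the Friston 24 terms, and filter to 0.01–0.1 Hz. Then comes the part that matters most. Duplicate the data, and in one copy replace every regional series with its residual after regression on the global mean. You can average over either regions or voxels.

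For both copies, search for each participant's penalties so that everyone has the same densities, spanning 2–50% at 2% intervals. Calculate clustering, path length and small-worldness. Across your 10–20% range, correlate each with mean framewise displacement and get confidence intervals.

If the copy without regression shows essentially no correlation and the intervals are narrow, you don't need regression on this account. If not, use it wherever it reduces the correlations. You can try covarying mean displacement and mean brain-wide connectivity for what's left, though that remedy has been demonstrated for full correlation and not for your estimator.

Regression has also been reported to distort group differences. Put both male–female comparisons in the paper, with the remaining motion correlations and any hub changes, and describe a difference that appears in only one as dependent on preprocessing.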